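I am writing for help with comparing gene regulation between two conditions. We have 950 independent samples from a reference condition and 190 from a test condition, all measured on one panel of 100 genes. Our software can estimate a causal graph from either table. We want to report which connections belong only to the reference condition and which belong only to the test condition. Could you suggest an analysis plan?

Treat these as two searches, and handle the reference data differently in each. A direct comparison of two graphs would label many weak common connections as reference-only, just because 950 samples detect more than 190.

Build three collections of refitted graphs. For the first, repeatedly draw 190 test samples with replacement. For the second, draw 950 reference samples with replacement. For the third, draw 190 reference samples without replacement. Within each collection, calculate the proportion of graphs containing each connection.

Your reference-only score is the second proportion minus the first. Resist equalizing the sizes for this search. Although that suppresses false differences, it also makes true reference-only connections much harder to detect, and the ranking usually ends up worse.

Your test-only score is the first proportion minus the third. Here equalizing is useful, because detection depends on the test data, which you have kept whole, while the subtracted proportion tends to fall. Expect AUROC to be similar to or better than with full-size bootstrapping. The benefit for precision is uncertain, so if false leads are your chief worry, also evaluate the first proportion minus the second.

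Next, rehearse on simulated pairs of networks whose differences you know. Use your two sample sizes and realistic densities, effects and distributions. Measure AUROC and precision-recall area for each search, once for adjacencies and once for oriented edges. Use the results to select your algorithm and a threshold, such as the one with the highest F1. At default settings, PC generally does at least as well as FGES.

Present the scores as rankings rather than probabilities, since some weak common connections will survive. The advice rests largely on sparse linear Gaussian systems with size ratios up to ten, and has not been checked for unmeasured confounding or changes in connection strength. Spend any remaining budget on test samples first.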